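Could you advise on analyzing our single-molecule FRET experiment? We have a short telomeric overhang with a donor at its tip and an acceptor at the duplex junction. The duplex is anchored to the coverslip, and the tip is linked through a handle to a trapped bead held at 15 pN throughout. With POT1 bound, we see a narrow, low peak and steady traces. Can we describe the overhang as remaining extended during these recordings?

Yes, the usual reading applies. Low FRET can conceal looping when a free tip is able to visit the duplex somewhere away from the acceptor, and that is when several label positions are needed. Your tip is continuously pulled away from the duplex at 15 pN, which prevents such a return.

Keep your construct. Confirm that each tether holds its force, discard frames after either dye bleaches, and calculate corrected efficiencies. Compare the bound peak with bare DNA under the same load, then report that the overhang remains extended at that tension.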